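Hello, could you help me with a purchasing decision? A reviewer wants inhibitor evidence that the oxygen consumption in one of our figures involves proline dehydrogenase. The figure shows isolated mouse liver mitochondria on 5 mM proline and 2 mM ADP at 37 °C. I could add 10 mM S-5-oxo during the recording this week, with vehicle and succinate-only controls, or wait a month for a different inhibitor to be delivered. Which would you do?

Use what you have. S-5-oxo misleads in isolated mouse kidney mitochondria, where 10 mM leaves respiration on 5 mM proline apparently untouched even though it depends on proline dehydrogenase. For that tissue I would order tetrahydro-2-furoic acid (THFA).

Your figure uses mouse liver, where S-5-oxo does inhibit at exactly those concentrations. Make a fresh, pH-matched stock and compare the ADP-stimulated rate with vehicle. Run it this week, and give the reviewer a drop on proline, with succinate respiration spared, as your evidence.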